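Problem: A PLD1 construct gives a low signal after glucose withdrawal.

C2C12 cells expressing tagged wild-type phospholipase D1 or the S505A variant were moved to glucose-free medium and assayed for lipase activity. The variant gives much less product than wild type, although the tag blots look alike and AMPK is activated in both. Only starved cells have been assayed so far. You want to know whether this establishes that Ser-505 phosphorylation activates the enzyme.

Likely cause: The variant may be inactive even in fed cells. Alanine at this position reportedly eliminates basal activity, and a dead enzyme gives a low signal whether or not phosphorylation matters.

Remedy: Make S505Q. Glutamine cannot be phosphorylated, and here it preserves resting lipase function. Support for this choice is limited, so verify it in your cells.

1. Assay fed cells carrying each mutant (M), wild type (W) or empty vector (V), with construct expression matched.
2. Calculate (M − V)/(W − V). The subtraction stops endogenous lipase from disguising a dead construct.
3. Keep a mutant that scores near one, allowing for replicate scatter, and discard any near zero.
4. Repeat the withdrawal with fed controls, reporting absolute activities and fold changes.

A normal baseline with a lost rise supports your hypothesis, provided AMPK still turns on and the mutant's phosphorylation falls.

Prevention: For any untested serine, clone alanine and glutamine together, and let resting activity determine which goes forward. Resemblance to serine does not guarantee a working enzyme.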